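Dear Mara,

Living things keep a physiological record of how they were housed and fed. Protein-producing yeast held longer in slow continuous culture can need more sugar for upkeep, and survive less well, when later brought almost to a standstill. The cause is unknown, and the cultures all count as being at steady state beforehand.

Similarly, the hormone angiotensin II lowers the mRNA for a fat-handling enzyme in cultured visceral fat from fed rats at midday, yet seems inactive if the donors have fasted. A relay protein is probably scarce then. In each case, the outcome is partly settled before testing starts.

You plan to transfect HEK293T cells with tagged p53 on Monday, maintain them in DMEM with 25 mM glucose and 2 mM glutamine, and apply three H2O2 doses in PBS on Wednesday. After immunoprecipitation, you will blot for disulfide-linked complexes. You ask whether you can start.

Look at the days before the exposure, because a last-minute change of surroundings may not undo them. They are your yeast's holding period, or your rat's feeding schedule. Don't borrow the direction from the rats, however. Here it is generous feeding that conceals the response, probably by sustaining disulfide reduction. The evidence is slim, but expect nearly empty lanes despite the PBS, and a false impression that p53 ignores peroxide.

Please grow the cells in 5.6 mM glucose DMEM, with 10% serum and your usual glutamine, and deliver the peroxide in low-glucose medium as well. Nobody has established how long they need, so test one night against several days. Keep a high-glucose set alongside, leave dishes untreated in both media, and include 15 minutes of 200 µM diamide as your positive control.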